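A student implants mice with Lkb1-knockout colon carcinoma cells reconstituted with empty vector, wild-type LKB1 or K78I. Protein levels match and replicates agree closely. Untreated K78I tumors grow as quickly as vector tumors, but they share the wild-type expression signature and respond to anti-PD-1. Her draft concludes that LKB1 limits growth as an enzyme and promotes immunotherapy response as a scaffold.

**Question 1. Does the growth result show that K78I is inactive?**

No. Although often called kinase-dead, K78I reportedly retains roughly 10% activity. That may be too little to slow growth yet enough for transcription and treatment response. Matched protein and tight replicates cannot exclude this.

**Question 2. What experiment would test her conclusion?**

She should add inactive D194A at matched levels and verify its localization and partner binding. She should compare phospho-SIK across the lines, using lysate dilutions to prove sensitivity below 10% of wild type. She then scores each phenotype as (mutant − vector)/(wild type − vector). Rescue by both mutants supports scaffolding, rescue by K78I alone suggests that low activity suffices, and rescue by neither suggests a greater requirement.

**Question 3. What can she write now?**

She can call K78I hypomorphic and describe the split as consistent with different activity thresholds, noting that excluding scaffolding requires an inactive allele. D194A resembles the knockout transcriptionally, but the evidence on anti-PD-1 response is less direct, so she should treat D194A tumors too.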